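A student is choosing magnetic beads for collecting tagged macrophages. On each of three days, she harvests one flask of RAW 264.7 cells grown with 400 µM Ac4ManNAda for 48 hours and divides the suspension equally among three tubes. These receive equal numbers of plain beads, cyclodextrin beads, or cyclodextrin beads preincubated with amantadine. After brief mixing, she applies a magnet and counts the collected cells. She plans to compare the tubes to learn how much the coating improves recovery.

**1. First check whether the cells being compared had different labeling histories. Did they?**

They did not. Trouble arises when labeled macrophages are compared with unlabeled ones, because Ac4ManNAda activates RAW 264.7 cells by itself. It increases CD11b and adhesion, and takes CD86 and F-actin to around the levels seen with lipopolysaccharide, without triggering nitric oxide production. That extra stickiness can be mistaken for host-guest binding. Here, each day's tubes all come from a single labeled flask. The cells enter every tube in the same state, so a difference in labeling cannot explain a difference in recovery. Her planned comparison is valid.

**2. How should she calculate the benefit of the coating?**

She should begin by dividing the number of cells collected from each tube by the number added. For each day, she then calculates:

Coating benefit = fraction recovered with cyclodextrin beads − fraction recovered with plain beads.

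Subtracting within a day keeps variation between flasks out of the comparison. She should finish by reporting the three daily differences with their mean and spread. Each flask is one independent replicate, however many times she counts a tube. Cultures treated with soluble adamantane or ManNAc are unnecessary for this decision, since they explain how labeling changes a cell, and she is choosing a bead for cells that will always be labeled.

**3. How should she read the amantadine tube, and what can she conclude?**

She should subtract plain-bead recovery from blocked-bead recovery and compare the remainder with the coating benefit. If the coating works through its cyclodextrin cavities, occupying them should remove much of the benefit. Some may survive because amantadine binds reversibly. If the benefit is consistent across days and shrinks with blocking, she can attribute it to host-guest recognition and choose the coated beads.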